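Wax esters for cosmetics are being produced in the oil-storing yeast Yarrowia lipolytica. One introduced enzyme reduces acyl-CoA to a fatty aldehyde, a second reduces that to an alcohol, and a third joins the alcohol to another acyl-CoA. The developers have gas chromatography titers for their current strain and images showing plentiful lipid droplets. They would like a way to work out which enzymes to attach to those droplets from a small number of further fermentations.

Consider what generates a titer. The rate of an anchored step is roughly N × k × f, where N is the number of enzyme molecules on droplets, k is the fusion's turnover number, and f is its fractional saturation with accessible substrate.

Anchoring can increase f by bringing an enzyme to an oily substrate, and it can decrease k by damaging the protein. Anchoring another enzyme can decrease N, because proteins appear to compete for the surface. Thus, individually useful fusions can be worse together. Attaching the whole pathway changes all three terms at once, and one titer cannot separate them. The procedure follows from handling them in turn.

1. Find where f can rise most. For each substrate, calculate ΔG(transfer) = ΔG(solvation in triacylglycerol) − ΔG(solvation in water), corrected for ionization at cytosolic pH. The most negative value identifies the first candidate, with no fixed cutoff. Both the aldehyde and the alcohol are oily, so the last enzyme need not win.

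2. Protect N by anchoring only that candidate, and protect k by fusing at a tolerated terminus.

3. Vary substrate access by trying both orientations. Build the anchors by deleting one arm of a droplet protein's hairpin, preserving the proline-containing, positively charged hinge needed for targeting.

4. Test other candidates in separate strains, including the first enzyme facing the cytosol, where it can reach acyl-CoA. Enzymes that need soluble cosubstrates may also fail when turned inward.

5. Verify location by imaging. Infer orientation from blots of gentle lysates exposed to proteinase K, which should digest outward cargo and spare inward cargo.

6. Combine only beneficial fusions. Their added value is titer(combination) − titer(best single fusion), so ferment both alongside the parent.

7. Probe N by blotting each protein in single and combined strains. A decline points toward competition, more strongly if droplet expansion with oleic acid rescues some production.

This model rests on few pathways, and co-anchoring results are inconsistent across labs. Yarrowia may have surface to spare, so the developers should let step 6 determine their choice.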